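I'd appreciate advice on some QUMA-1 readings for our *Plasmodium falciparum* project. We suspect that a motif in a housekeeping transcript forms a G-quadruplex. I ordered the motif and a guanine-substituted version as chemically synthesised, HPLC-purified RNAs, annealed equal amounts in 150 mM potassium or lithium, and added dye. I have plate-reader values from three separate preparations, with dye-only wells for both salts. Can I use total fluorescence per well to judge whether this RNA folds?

Use total well fluorescence, just as you propose. Attributing QUMA-1 signal to RNA becomes a problem in fixed parasites, where nuclear DNA appears to supply much of the brightness. Your wells contain chemically synthesised RNA, so there is no competing DNA and no reason to add nuclease digestions.

First, subtract the dye-only reading for the matching salt from each well. Next, average any technical replicates within each preparation. Then plot the corrected values for all four combinations of RNA and salt, showing the three preparations individually.

Look for the wild-type RNA to be brighter in potassium than in lithium, because potassium stabilises quadruplexes much more effectively. The substituted RNA should be dimmer in potassium than the wild type and respond little to the change of salt. You can summarise this for each preparation as (wild type in potassium − wild type in lithium) − (variant in potassium − variant in lithium).

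A consistently positive value supports quadruplex formation by your motif. Report it as capacity to fold in vitro, since folding inside living parasites is a separate question.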